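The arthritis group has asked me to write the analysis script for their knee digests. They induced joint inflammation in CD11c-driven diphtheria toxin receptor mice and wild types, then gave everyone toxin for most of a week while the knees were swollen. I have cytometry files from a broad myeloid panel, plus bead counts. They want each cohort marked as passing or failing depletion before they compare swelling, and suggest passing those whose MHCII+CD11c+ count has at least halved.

What would that rule actually measure? The gate pools conventional dendritic cells (DCs) with CD64+ inflammatory DCs, so it reports only their net change. Under sustained dosing in allergic lung, the inflammatory cells can outnumber their control counterparts enough to erase any overall decline. Switching to CD11b+ totals would not help, because they sit there too. I could end up rejecting well-depleted cohorts.

My script therefore has to score XCR1+ cDC1s and CD26-high Mgl2+ cDC2s individually. First I will confirm that those markers were stained, and that macrophage removal used a combination which preserves CD26-low CD64+ DCs. Arthritic wild-type knees will supply the gate boundaries and reference counts.

The score for each subset will be one minus the ratio of mean cells per knee in receptor mice to that in wild types. Surviving cDC1s will trigger a failure warning.

I am borrowing from a single lung model, and joints may differ. To find out, I will tabulate the count difference for every non-overlapping subset, leftovers included, and see whether inflammatory gains cancel conventional losses.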